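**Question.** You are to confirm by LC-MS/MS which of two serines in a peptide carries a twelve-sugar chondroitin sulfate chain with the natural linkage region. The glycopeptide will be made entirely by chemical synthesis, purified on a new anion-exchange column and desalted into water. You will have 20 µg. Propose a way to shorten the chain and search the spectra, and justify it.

**Model answer.** Enzymatic trimming would put a column fraction into a reaction that is vulnerable to anything carried along with the substrate. Such carryover probably explains why solvent-extracted blood reads low in enzymatic assays of oxidised glutathione.

When glycopeptides come from culture medium, anion exchange also collects nucleic acids, which inhibit chondroitinase ABC and can leave octasaccharides that a standard search overlooks. However, a column can only concentrate what is loaded on it. Neither a wholly chemical synthesis nor unused resin supplies DNA or RNA, and desalting removes the elution salt.

The standard method is therefore appropriate. Digest directly with chondroitinase ABC overnight at 37 °C. Search for the unsaturated hexasaccharide, which adds 993.2809 Da plus 79.9568 Da per sulfate, and assign the site from sugar-bearing fragments that separate the two serines.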